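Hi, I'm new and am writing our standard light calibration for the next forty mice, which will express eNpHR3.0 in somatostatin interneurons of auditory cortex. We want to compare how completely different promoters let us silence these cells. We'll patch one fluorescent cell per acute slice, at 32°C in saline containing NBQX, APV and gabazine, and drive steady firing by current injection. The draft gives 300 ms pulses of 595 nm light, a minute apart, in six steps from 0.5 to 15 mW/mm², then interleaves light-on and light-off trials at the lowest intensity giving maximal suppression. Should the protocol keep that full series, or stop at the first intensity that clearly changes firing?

Let's work out what stopping early would buy us. Six pulses a minute apart take about five minutes, so we would save perhaps three or four minutes from a recording that should last twenty or more. With one cell per slice, that is small beside the time spent cutting, recovering and patching, and no later cell inherits the light exposure.

What we would lose is larger. Different promoters could give severalfold differences in pump expression, and photocurrent rises with intensity before levelling off. Two cells might both slow noticeably at 1 mW/mm², yet one falls silent at 3 while the other never does. The first clear change tells us about threshold, whereas our comparison needs to show how much suppression is achievable and how much light it takes. A thirtyfold range is a sensible span for that.

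We should check whether the brighter steps could spoil the later trials. A 200 pA pump current for 300 ms moves 60 pC, or about 0.6 femtomoles of chloride. In a cell of one or two picolitres, that adds well under a millimolar, with a minute for the pipette and transporters to clear it. Gabazine also blocks the GABA-A currents through which a chloride shift would mainly act. The same interval allows substantial recovery from pump inactivation, and our light is on only half a percent of the time, so accumulated heating should be negligible at these intensities.

Rebound spikes could follow a pulse, but they fall outside the suppression window. The blockers remove fast network feedback, and interleaving light-on and light-off trials handles slow drift in firing. None of this gives us a reason to shorten the draft.

We should keep the full six-step series as written, then run the interleaved trials at the lowest intensity giving maximal suppression. We can be confident that those few extra minutes are well spent across all forty mice.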